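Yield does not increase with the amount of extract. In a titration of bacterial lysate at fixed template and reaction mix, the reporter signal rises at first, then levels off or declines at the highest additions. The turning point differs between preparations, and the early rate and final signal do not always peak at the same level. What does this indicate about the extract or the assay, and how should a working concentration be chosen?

This is normal, and usually means that something other than the expression machinery has become limiting.

- Most likely, extra extract consumes the fixed energy and amino acid supply faster and accumulates waste, giving a quicker start but an earlier stop.
- Extract also carries in magnesium and potassium, shifting their optima. Equalize the carryover with extract buffer and retitrate.
- Nucleases or reporter effects, such as oxygen-limited GFP maturation, may contribute. Compare time courses, and check protein on a gel.

Titrate each preparation by protein concentration, roughly 5 to 20 mg/mL, then optimize magnesium near the peak. Choose the lowest concentration giving about 90% of the maximum in the measure you need: early rate for short assays, or final yield for production. Recheck for every batch. If you need E. coli extract well above this range, also try two to three times the usual NTPs, since their optimum can rise with extract concentration.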